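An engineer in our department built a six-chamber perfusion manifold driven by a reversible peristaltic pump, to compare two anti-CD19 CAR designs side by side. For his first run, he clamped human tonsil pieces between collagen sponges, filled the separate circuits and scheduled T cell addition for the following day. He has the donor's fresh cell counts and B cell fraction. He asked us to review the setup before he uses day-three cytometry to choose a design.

The change that matters most is to embed the tonsil in 0.5% agarose. Whatever pump drives the medium, sponges allow lymphocytes to be carried off and viability to decline. He would be comparing his designs in tissue that was already losing its targets. We recommend restarting as follows.

1. Cut four 3 mm cubes per chamber, keeping matched pieces for fresh measurements.
2. Surround each set with 300 µL of 0.5% agarose at 40 °C and let it solidify. Use no sponges.
3. Secure the gel between the chamber's adaptors and supply 10 mL of medium.
4. Run 3 mL forward and 3 mL back at 1 mL/min, resting five seconds between strokes. Embedded tissue still needs perfusion.
5. At 24 hours, add CFSE-labeled T cells to the medium, with separate chambers for each design and for untransduced cells. For a 1:1 ratio, the dose is total tissue cells × B cell fraction, so eight million cells at 50% need four million T cells.
6. Leave the gel in place. Its pore size suggests a barrier, but a small number of CAR T cells reach the tissue and measurably reduce B cells over two days.
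7. Harvest 48 hours after dosing. Dissociate two cubes for cytometry with Annexin V, DAPI and subset markers. Section the other two, since cytometry cannot distinguish infiltrating cells from those stuck outside.
8. Calculate retention as tissue cells divided by cells in tissue plus medium. Express viability and subset frequencies relative to the donor's fresh pieces.
9. Score killing against the untransduced chamber, separately from infiltration, because the design that enters best need not kill more.

He should keep to three days, as tonsil is less durable than lymph node. The approach rests on few samples from one laboratory, so he should try both mounts on his manifold. The resulting ranking is not known to predict patient responses.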